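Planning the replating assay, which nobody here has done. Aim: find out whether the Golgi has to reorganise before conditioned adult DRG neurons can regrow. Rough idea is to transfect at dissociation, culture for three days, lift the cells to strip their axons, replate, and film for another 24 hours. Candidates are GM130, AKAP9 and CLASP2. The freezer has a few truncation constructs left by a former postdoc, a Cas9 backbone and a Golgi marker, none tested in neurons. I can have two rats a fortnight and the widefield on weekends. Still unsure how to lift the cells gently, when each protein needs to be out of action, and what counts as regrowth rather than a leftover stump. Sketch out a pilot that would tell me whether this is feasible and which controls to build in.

I'd establish replating first, using only the Golgi marker.

1. With the first rats, compare gentle pipetting against two to three minutes of TrypLE on day three, replating onto laminin. Aim for 70% survival and half regrowing. Three days in culture itself conditions neurons, so include freshly dissociated naive cells.

2. Image from one hour, every 15 minutes, keeping an unimaged dish. Exclude stumps at baseline and require new growth exceeding two soma diameters. Note whether Golgi changes come first.

3. Next fortnight, test sequenced constructs against empty vector and non-targeting guides, staining for depletion or displacement and checking viability. For AKAP9, use fluorescently marked Cas9, which can lower it by 48 hours. If your truncations include its Golgi-binding fragment, keep that for 24 to 36 hour readouts, since longer expression can kill these neurons and mimic failed regrowth.

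Proteins should be inactive at replating, but earlier loss could block conditioning itself. Start Cas9 at dissociation, allowing five days if needed, and make truncations inducible, rechecking survival. Reversible brefeldin A treatment is a quicker, cruder timing test.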